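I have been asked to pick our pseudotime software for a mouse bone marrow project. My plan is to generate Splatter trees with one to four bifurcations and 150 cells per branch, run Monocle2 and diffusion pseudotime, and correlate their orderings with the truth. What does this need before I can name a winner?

It needs a second simulator. Embedded Splatter branches often pass near earlier segments, and Monocle2 loses pseudotime accuracy as those short-circuits accumulate, while diffusion maps cope. Whether weak divergence, noise or embedding creates the overlap is unsettled. The ranking can reverse on sparsely sampled PROSSTT trees, so my original plan could reward an advantage peculiar to Splatter. I will add PROSSTT with the same bifurcation range and 150 cells per branch, tabulate accuracy for each bifurcation count, and name a winner only where it leads in both sets.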